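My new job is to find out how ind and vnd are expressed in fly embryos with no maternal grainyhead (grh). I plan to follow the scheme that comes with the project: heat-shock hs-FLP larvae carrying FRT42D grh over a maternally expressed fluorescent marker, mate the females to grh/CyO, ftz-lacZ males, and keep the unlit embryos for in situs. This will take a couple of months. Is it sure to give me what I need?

For removing maternal grh, yes. Clones over FRT42D GFP work for this gene. Any germline that remains heterozygous deposits GFP in its eggs, and my males have none, so the negative embryos are the clone-derived ones. I must pick them before fixation, and since there won't be many, ind, vnd and lacZ probes should share a hybridization.

I needn't wonder about saving effort with the usual 2R FRT ovoD stock. Over grh it is lethal, and I would have no females to collect from.

What I can't count on is knowing which embryos also lack zygotic grh. Half will, and the other half should get the balancer, but stripes seem to be rare without the maternal product. Perhaps ftz needs Grh, though that is unproven, and poor staining or staging could mimic it. Nor can I just declare the embryos with the least ind to be the nulls.

I'll go ahead, staining green siblings of matching age alongside. If about half of each batch has stripes, I'll use them to genotype. If not, I'll write "zygotic genotype unknown" and report the maternal phenotype.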